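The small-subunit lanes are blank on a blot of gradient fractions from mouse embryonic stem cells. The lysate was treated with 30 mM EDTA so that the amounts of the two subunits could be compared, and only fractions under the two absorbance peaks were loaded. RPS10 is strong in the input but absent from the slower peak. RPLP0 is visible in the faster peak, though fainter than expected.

Reporting a shortage of small subunits would confuse the marker with the particle. In human lysate, this treatment appears to pull essentially all RPS10 and some RPLP0 off their subunits. Support is thin, so test it in your mouse cells. Locate and compare the subunits using 18S and 28S rRNA, then blot the entire gradient, especially the top, beside an untreated control. Intact 18S in the peak with full-length RPS10 in the light fractions points to release. Use another marker only after showing that it follows 18S in your buffer.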